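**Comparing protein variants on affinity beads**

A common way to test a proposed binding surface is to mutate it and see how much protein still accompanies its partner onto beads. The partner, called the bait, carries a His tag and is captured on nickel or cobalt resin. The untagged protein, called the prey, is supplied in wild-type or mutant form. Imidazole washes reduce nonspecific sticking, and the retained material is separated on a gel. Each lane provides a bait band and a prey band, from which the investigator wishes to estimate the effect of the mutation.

Base the comparison on the bait you added until you know how the recovered bait behaves. Imidazole can remove bait as well as contaminants, and bound prey sometimes lessens this loss. How often this occurs is unknown, so check each protein pair.

Suppose a mutant brings down one sixth as much prey as wild type, while its lane contains one third as much bait. Dividing prey by bait would score it at one half, concealing much of the difference. The following procedure avoids that distortion.

1. Use identical bait inputs, bead volumes, washes and loaded fractions. Test several prey doses if possible, and repeat the experiment independently.
2. Include a tube containing bait alone. For every variant and dose, also include prey with beads but no bait.
3. Run standards of both proteins on each gel, and convert each band to pmol using the appropriate curve.
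4. Calculate **bound prey = prey with bait − prey without bait**. If you need a value per bait, use the fixed input as the denominator.
5. At each dose, calculate **relative binding = bound mutant / bound wild type**.
6. Plot recovered bait against prey dose for each variant, with the bait-only sample at zero.
7. Examine that plot across replicates. A consistent dependence on dose or variant disqualifies bait as a loading control, and handling error must then be addressed by replication. A rise confined to wild type itself supports binding. If all conditions match bait alone within scatter, division by recovered bait is reasonable and may improve precision.
8. Work out the comparison both ways to see how much the denominator matters. Where retention depends on prey, the band ratio describes only the composition of what remained.

Bound prey reflects both complex formation and survival through washing, so it is semiquantitative and should not be reported as an affinity. Confirm a defect with another capture method, such as immobilizing biotinylated prey, bearing in mind that its size may differ between formats.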